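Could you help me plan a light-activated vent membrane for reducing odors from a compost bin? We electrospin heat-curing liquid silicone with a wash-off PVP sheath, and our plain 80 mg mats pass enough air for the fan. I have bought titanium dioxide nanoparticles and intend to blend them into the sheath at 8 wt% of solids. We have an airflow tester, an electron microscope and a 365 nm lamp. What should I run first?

Start by changing the order, so that the titania arrives after the silicone is cured and washed. With ZnO, loading the sheath can turn this kind of mat into a film that passes almost no air, even when only about one percent oxide remains. Fresh fibers give no warning, because the sheath supports them until washing. The mechanism is unsettled, and whether titania does the same is unknown to me, so treat it as a risk to check. The amounts below are ZnO conditions to use as starting points.

1. Spin several mats with nothing added to the sheath, collecting on mesh at 100 °C. Reserve a few as blanks, since airflow varies a good deal between mats.
2. Keep them at 100 °C for 24 hours, then take off the PVP by rinsing three times with ethanol.
3. Suspend the particles in isopropanol at 0.1–0.35 mg/mL, allowing about 4–14% of the mat's weight. For your mats, that means 3.2–11.2 mg. Divide by concentration to find the bath volume, which is 16–56 mL at 0.2 mg/mL. Much larger doses invite clumping.
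4. Immerse each mat on its mesh and run your lamp for two hours, with 5 mW/cm² reaching the sample. Rinse and dry.
5. Look for merged fibers, and compare airflow with the blanks at 100 Pa and at your fan's working pressure. If blending still appeals, take a small blended batch through full curing and washing and judge it here too.
6. Test odor removal only on mats that pass, using illuminated blanks for comparison. A blocked membrane can still be a good photocatalyst. Keep the lightest dose that does the job, and confirm that the titania stays attached.

If the vent must also trap fine dust, measure that separately, because the alcohol baths drain the static charge that helps fibers catch it.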